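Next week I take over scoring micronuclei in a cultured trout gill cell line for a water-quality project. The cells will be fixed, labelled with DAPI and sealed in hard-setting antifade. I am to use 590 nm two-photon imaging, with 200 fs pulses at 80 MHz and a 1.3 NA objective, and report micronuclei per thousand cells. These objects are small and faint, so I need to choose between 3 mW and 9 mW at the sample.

The usual move is to keep power low and average for ages, on the belief that bleaching goes as power cubed. That overstates the penalty for fixed, mounted DAPI at this wavelength. Within 2.5–10.5 mW, threefold power brings three- to ninefold faster fading, not 27-fold. I'll assume the top of that range.

Since a micronucleus becomes visible once I've gathered enough photons, I should judge both settings at the same photon total. I can do that with the main nuclei on a practice coverslip.

I need three previously unlit fields for each power, all first photographed briefly at 3 mW. With one gain setting and no pixels at the detector's ceiling, I'll keep scanning until they dim measurably. My graph will show the fraction of fluorescence left against running counts above background, each nucleus's counts divided by its brightness in that first photograph.

A 9 mW curve on or above the other, with no visible damage, means I score at 9 mW. Anything worse means I accept the slow scans at 3 mW.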